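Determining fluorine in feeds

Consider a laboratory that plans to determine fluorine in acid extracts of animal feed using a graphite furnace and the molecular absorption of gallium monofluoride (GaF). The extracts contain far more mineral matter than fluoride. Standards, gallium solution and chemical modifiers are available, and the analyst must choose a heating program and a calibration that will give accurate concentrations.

The reading arises when gallium and fluorine enter the furnace gas as GaF, which absorbs at 211.248 nm. In standards and feed extracts, the signal climbs steeply with vaporization temperature to about 1200 °C and then declines more gradually. Although a heavy mineral load seems to call for strong heating, 1600 °C offers no more sensitivity than 1300 °C.

The extra heat also costs accuracy. In a simple solution of 0.1 mg/L fluoride, calcium at 200 mg/L barely matters at 1300 °C but reduces recovery by roughly a fifth at 1600 °C, probably because calcium atoms capture fluorine as CaF. Phosphate alone, at 400 mg/L phosphorus, inflates the result by about a fifth at the lower temperature and about half at the higher. The fourth step below is therefore the most important.

1. Dilute the extract toward 0.1 mg/L fluoride, and prepare portions with and without known fluoride additions at the same final dilution.
2. Preheat gallium and a palladium–zirconium modifier to 1100 °C on a zirconium-coated platform, then let it cool.
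3. Inject the sample with more gallium and sodium acetate, and pyrolyze at 500 °C.
4. Vaporize at about 1300 °C.
5. Plot blank-corrected signal against added concentration. Divide the intercept by the slope and multiply by the dilution factor.
6. Examine the spectrum around the line for phosphate structure.

The last two steps are needed because cooler vaporization removes only part of the interference. Hydrochloric acid at 0.5–1.5 M still suppresses the signal by about 10–30%, and the smaller phosphate bias persists. Dilution with standard addition handles changes in sensitivity but cannot correct an overlapping spectrum.

A hotter program already validated for the matrix may be retained. Otherwise, adopt about 1300 °C, even for feeds rich in minerals.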